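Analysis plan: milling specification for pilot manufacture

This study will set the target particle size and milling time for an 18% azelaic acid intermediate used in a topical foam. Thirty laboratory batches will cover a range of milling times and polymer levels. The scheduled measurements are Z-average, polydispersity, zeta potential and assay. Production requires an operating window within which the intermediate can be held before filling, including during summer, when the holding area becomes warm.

The usual analysis would minimise diameter and size drift, but that could centre the window on recrystallising material. Light scattering can miss sparse needles, and the finest particles dissolve most readily to feed them, especially when warm. The primary outcome will therefore be needles longer than 2 µm by microscopy.

Fresh batches will be redispersed and imaged undiluted at 200× and 500×, with fixed field counts and no drying. Initial failures will be recorded and excluded from storage analysis. The remainder will be reimaged after ten days sealed at room temperature and 40 °C. Accompanying sizing will use drug-saturated diluent filtered at 0.1 µm and cannot override a failure.

If both outcomes are sufficiently frequent, ln[p/(1−p)] = a + bd will be fitted per condition, relating needle probability p to initial diameter d. The midpoint, −a/b, will be reported with its uncertainty. It represents even odds of failure and will not serve as a release limit.

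The window will include only needle-free settings, confirmed in independent batches and the foam vehicle. Because prior evidence is sparse, longer holds will require direct testing.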